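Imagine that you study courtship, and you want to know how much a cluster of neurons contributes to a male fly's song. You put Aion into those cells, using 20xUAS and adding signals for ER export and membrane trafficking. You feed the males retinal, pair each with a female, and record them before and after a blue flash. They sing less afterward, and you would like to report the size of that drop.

Each recording reflects two things you did to that male. You made his neurons produce a foreign channel for days, and you either had or had not switched it on. Your subtraction captures only the switch. If the channel had already cost him some song, that loss is missing from your answer, however small your p-value.

Aion with these signals can disturb behavior in just this way at 20xUAS. We do not know whether it leaks in darkness or overloads the cell. So begin with 5xUAS, which can be enough to silence. That advice comes from one kind of larval neuron, and you must verify it for song. Nor does it cover every opsin. With the potassium channel KCR1, you should begin with the validated 20xUAS stocks.

Whichever you use, record retinal-fed males before any activating light, alongside males with only the driver and males with only the effector. Do they sing alike? If not, remove stray light, shut Aion with 595 nm light, and listen again. If the song is still abnormal, lower expression. You want the least that leaves song intact, suppresses it on demand, and lets it return.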